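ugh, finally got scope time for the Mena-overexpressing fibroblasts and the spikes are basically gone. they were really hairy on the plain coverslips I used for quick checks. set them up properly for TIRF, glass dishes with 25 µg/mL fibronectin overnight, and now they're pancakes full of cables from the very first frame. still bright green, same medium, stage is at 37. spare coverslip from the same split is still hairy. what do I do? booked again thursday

My bet is the fibronectin. An overnight coat at 25 µg/mL encourages strong adhesion, spreading and stress fibers, which can override the spiky phenotype. Your hairy spare says the cells are fine, and being flat from the first frame argues against light damage.

For Thursday, use uncoated glass dishes, matching the coverslips' cell density and time since plating. TIRF doesn't need a coating, and serum proteins usually give fibroblasts enough to grip.

If you can, plate a quick comparison today with uncoated dishes and 1, 5 and 25 µg/mL fibronectin, plus a plain coverslip. Check them tomorrow on any fluorescence scope and pick the lowest coating that keeps spikes close to the glass, since lifted ones vanish in TIRF. Look at 30 to 60 minutes after plating too, because spreading cells often make plenty of filopodia, which could give you another imaging window.

If even the uncoated dish gives pancakes, suspect its glass or surface treatment and mount your usual coverslips in an imaging chamber, checking that they're #1.5. Bring a couple on Thursday as insurance, along with GFP-only controls on the same surface. And keep the pancake images, since a matrix-dependent Mena effect could be worth following up.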